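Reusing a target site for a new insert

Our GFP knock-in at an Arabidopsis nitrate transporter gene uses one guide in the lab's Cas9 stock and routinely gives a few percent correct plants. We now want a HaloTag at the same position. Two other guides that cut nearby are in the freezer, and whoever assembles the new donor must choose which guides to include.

1. Carry over the proven guide as a single cassette. Once targeting is this good, duplicating it or adding the freezer guides may leave cutting unchanged and reduce correct insertions severalfold.

2. Plan on 3/p transformants, with p as the expected precise fraction. Assuming 2%, 150 plants give a 95% chance of at least one success.

3. Use junction PCR only to shortlist plants. A much worse construct can produce just as many junction bands.

4. Confirm the whole allele with primers lying outside both arms. Only this count tells you how well the construct works.

5. Revisit the design only if an adequate screen shows poor precise yield. That is when three or four cassettes may pay off, although the second-best guide alone also deserves a try.

6. Check any alternative against the original in the same round of dipping, comparing indels and testing precise counts with Fisher's exact test. The one-cassette default has been examined at few sites and reports from other groups conflict, so our locus could behave differently.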